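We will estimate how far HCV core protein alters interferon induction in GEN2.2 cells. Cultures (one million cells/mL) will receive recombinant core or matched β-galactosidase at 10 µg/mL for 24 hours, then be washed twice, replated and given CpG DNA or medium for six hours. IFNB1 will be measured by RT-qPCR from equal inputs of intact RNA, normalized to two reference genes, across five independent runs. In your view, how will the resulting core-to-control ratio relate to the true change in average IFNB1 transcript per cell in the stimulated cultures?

I picture a GEN2.2 cell spending a day in medium containing core, being spun and washed twice, and then meeting CpG in fresh medium. It takes the DNA into endosomes, signals through TLR9 and begins transcribing IFNB1 over the next few hours. At six hours it should still be responding, and its control counterpart has been through the same handling.

My first concern is that core might kill it along the way. Fewer cells would certainly mean less interferon in a supernatant, but here the measurement is transcript relative to reference transcripts in equal amounts of intact RNA. A cell that dies during pretreatment is largely washed away or loses its RNA, dropping out of both numerator and denominator. To fake a twofold suppression, about half of the recovered reference RNA would have to come from dying, unresponsive cells that still held intact RNA, and only in the core group. That seems unlikely without conspicuous deterioration of the cultures.

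Next I wonder whether the cell changes its reference transcripts in response to core. A twofold error would need their combined abundance per cell to shift twofold. Both groups receive the same CpG, and I see no particular reason for core to cause such a large change in both genes or in total RNA content. A modest drift would matter only if the IFNB1 effect were itself small.

I therefore expect the core-to-control ratio to track the true fold change in average IFNB1 transcript per cell, within ordinary qPCR error and without substantial bias in either direction. A ratio of 0.4 would mean about 60% less transcript per recovered cell at six hours, whether because fewer cells respond or because each responds less.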